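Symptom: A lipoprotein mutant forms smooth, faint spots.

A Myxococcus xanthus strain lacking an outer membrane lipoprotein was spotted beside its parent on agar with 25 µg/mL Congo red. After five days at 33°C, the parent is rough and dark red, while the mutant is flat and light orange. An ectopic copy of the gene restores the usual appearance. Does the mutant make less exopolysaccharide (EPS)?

Recording "EPS deficient" now could mistake poisoned cells for poor producers. This ordinary dose of Congo red can inhibit a strain with a weakened envelope, leaving little material to stain. The ectopic copy would correct either problem.

Check survival first, since a dense spot can hide substantial losses. Spread three replicate tenfold dilution series on 1.5% agar with and without dye. Divide each strain's titer on dye by its titer on plain agar. The parent's plating efficiency divided by the mutant's gives fold sensitivity.

Next, stain independently. Use 0.5% agar with calcofluor white (50 µg/mL) and, separately, trypan blue (20 µg/mL). Include the parent, the complemented strain and a known nonproducer. Reduce any dye that restricts growth.

Interpret the plates as follows:

- Lower survival with normal alternative stains indicates Congo red sensitivity and no detectable EPS defect.
- Comparable growth with both stains weakened indicates reduced EPS, which can coexist with sensitivity.
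- Unchanged growth and plating efficiency make toxicity unlikely.

For a sensitive mutant, compare vancomycin and rifampin with ampicillin. Increased susceptibility to only the first two supports a leaky outer membrane.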